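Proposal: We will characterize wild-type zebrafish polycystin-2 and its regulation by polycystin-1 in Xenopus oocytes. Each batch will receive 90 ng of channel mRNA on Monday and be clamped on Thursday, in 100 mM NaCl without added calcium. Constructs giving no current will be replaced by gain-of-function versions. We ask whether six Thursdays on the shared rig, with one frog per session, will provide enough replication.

Review: All six sessions sample the same short interval, inherited from proteins that express promptly. Repetition cannot separate a late response from a missing one. Sulfonamide-resistant E. coli illustrate this, growing so slowly under the drug that replicate plates can all look negative at two days.

Your Thursday may be equally premature. The polycystin-2 already characterized in oocytes gives no detectable current from 90 ng at days 3–5, yet can give it on day 7. I can only suspect this of the fish protein, but you risk six concordant false negatives.

The fallback would compound the error. Polycystin-1 bearing a kappa signal peptide increases wild-type current while decreasing inward current through the gain-of-function mutant F604P, so a fish equivalent cannot be assumed representative.

Before reserving six sessions, test 30, 60, 90 and 120 ng of wild type on days 5 and 7 against age-matched water controls. Schedule the replicates around whichever condition clearly exceeds background in healthy cells.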